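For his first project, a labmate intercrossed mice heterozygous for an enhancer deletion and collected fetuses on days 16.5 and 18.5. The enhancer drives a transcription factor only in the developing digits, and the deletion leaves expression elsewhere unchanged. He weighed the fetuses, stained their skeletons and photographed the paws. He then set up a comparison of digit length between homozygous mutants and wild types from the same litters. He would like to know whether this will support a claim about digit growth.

His comparison is appropriate. The point to consider in any intercross is whether the mutation could alter the pregnancy that all the fetuses share. That can happen with genes such as Dio3, which controls hormone exposure in the uterus and placenta. Wild-type siblings may then be delayed or malformed, and the phenotype can stay hidden until concurrent wild-type × wild-type litters are compared with them.

This deletion changes a transcription factor only in developing digits. The uterus, placenta and maternal endocrine organs express the gene as usual, and one fetus's paws have no plausible influence on its neighbor's growth. An extra cross would use more animals for little gain. Littermates also match the mutants for mother and time of conception, which helps when bones are growing quickly.

He should finish the work in the usual way.

1. Confirm the genotype, sex and litter of every fetus, and keep wild types, heterozygotes and homozygotes as three groups.

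2. Have someone code the photographs so that measurements are made blind.

3. Measure the same digits between the same landmarks, treating forepaws and hindpaws separately. Average left and right so that each fetus contributes one value per digit.

4. At each age, model length on genotype and sex, with litter as a random effect.

5. Report homozygote minus wild type and heterozygote minus wild type with confidence intervals, allowing for multiple comparisons if several digits are tested. Give the numbers of both litters and fetuses.

6. Plot length against body weight to check whether any shortening exceeds what fetal size would explain.

7. Tabulate missing or fused elements by genotype, and see whether differences at the earlier age are also present near term.

He can interpret the difference from wild-type littermates as the effect of the deletion on digit growth.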